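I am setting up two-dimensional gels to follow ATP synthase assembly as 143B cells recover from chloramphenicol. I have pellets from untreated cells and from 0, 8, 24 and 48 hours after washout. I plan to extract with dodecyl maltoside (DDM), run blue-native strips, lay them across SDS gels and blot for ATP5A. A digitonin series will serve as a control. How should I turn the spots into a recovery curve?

Coomassie G-250 can break finished ATP synthase, releasing F1 that migrates like a real intermediate. Your second dimension would inherit that breakage, and your digitonin series would meet the same dye. The bias has no established size and could change during recovery.

Make high-resolution clear-native PAGE your first dimension.

1. Extract all time points with equal DDM per gram of protein, and load with glycerol and Ponceau S only.
2. Run 3–12% gels at 4°C without losing the front. Put 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM at the cathode and 50 mM bis-tris-HCl at the anode, each around pH 7.0.
3. Run the SDS dimension and blot as planned, adding ATP8 detection to identify complete enzyme near 610 kDa. A form lacking mitochondrially encoded subunits can lie nearby, around 550 kDa.
4. Plot the complete enzyme's ATP5A spot divided by the sum of all ATP5A spots against time, reading the curve as semi-quantitative.

Also run your untreated extract with and without Coomassie to see whether your material is susceptible.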